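This method helps distinguish factors that assemble the CMG helicase (CDC-45, MCM-2-7 and GINS) from those that activate it in the first C. elegans embryonic cycle. Blocking CMG unloading with npl-4 RNAi and scoring mitotic chromosomes can make an activator look like an assembly factor. SLD-2 depletion can leave little mitotic CMG, yet SLD-2 acts after GINS and CDC-45 recruitment, activating CMG partly redundantly with MCM-10. Without either activator, chromosomes decondense late after meiosis II and carry GINS during the delay. Failed assembly, as with DNSN-1 depletion, can also delay decondensation, but without detectable chromosomal GINS.

The delay probably arises because DNA unwinding drives decondensation. The mitotic loss is unexplained: inactive CMG may be unstable, or fewer complete helicases may form.

Before trusting a mitotic loss, film tagged GINS and histone under npl-4 RNAi from meiosis II through first mitosis in the same embryos. Compare verified candidate depletion with npl-4 RNAi alone, DNSN-1 depletion and SLD-2 depletion. If GINS is present early but gone by mitosis, drop the mitotic readout.

The first replacement to try is scoring GINS on the female pronucleus's condensed chromosomes. One way is to feed L4 worms RNAi bacteria for 48 hours at 20 °C, then film embryos every 10 seconds at 24 °C from meiosis II anaphase. If depletion is weak, one option is to tag the gene with GFP, use GFP RNAi with mCherry reporters, and verify signal loss. When decondensation is delayed, persistent GINS points to failed activation, while absent GINS suggests failed assembly if licensing is normal.

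Support an activation call by confirming that CDC-45 is also bound and early EdU incorporation is reduced. Expect about a fourfold EdU drop without SLD-2, although low EdU alone fits either defect. One way to admit EdU is to dilute perm-1 RNAi bacteria 1 in 5 with the other feeding bacteria. Pulse for 10 minutes, but verify the nominal 20 mM dose first, as it is 1,000 times a cell-culture dose.

To expose a partially redundant activator, repeat the depletion in mcm-10 deletion worms. Losing both SLD-2 and MCM-10 lengthens the delay and further reduces synthesis, while GINS and CDC-45 still accumulate.

Mitotic loss need not accompany every activation defect, and retained mitotic CMG still shows that assembly occurred. Validate the early readout with known controls before applying it to partial assembly defects or later cycles. By default, start filming at meiosis II for every candidate, and never assign an assembly role from mitotic loss alone.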